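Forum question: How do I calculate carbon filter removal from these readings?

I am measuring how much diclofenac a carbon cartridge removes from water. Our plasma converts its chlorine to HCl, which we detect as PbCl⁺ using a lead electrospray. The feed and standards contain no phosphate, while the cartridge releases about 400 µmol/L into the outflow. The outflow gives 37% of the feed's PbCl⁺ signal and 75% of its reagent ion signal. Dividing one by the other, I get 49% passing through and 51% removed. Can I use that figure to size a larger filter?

Best answer: Readings like yours arise because phosphate leaves the plasma as phosphoric acid, which turns some lead reagent ions into PbH₂PO₄⁺. That ion drops out of your reagent count, but it probably still reacts with HCl to give PbCl⁺. The reaction is inferred, though it fits lead's preference for chloride, seen in its aqueous formation constants. Reagent depletion therefore overstates the chlorine signal loss roughly threefold, and your division makes the filter look worse than it is.

For a first estimate, use S ≈ f + α(1 − f), where S is the relative chlorine response, f is the reagent fraction remaining, and α is the converted ions' relative reactivity. With f = 0.75 and α near 0.7, S is about 0.93. Passage is then 0.37/0.93, or 40%, and removal is about 60%.

That formula is unvalidated, so measure S before sizing anything. Add equal chlorine spikes to outflow and clean water, and divide the signal increase in outflow by that in water. Divide your blank-subtracted outflow reading by this value and recalculate removal.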